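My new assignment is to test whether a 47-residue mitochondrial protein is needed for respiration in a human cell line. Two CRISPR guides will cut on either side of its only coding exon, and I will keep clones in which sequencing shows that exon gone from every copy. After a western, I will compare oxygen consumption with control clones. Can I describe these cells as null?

I would hesitate if the edit left a short reading frame. An early stop can erase a band and spare the activity, as codon 21 does in plasmid-expressed Puumala virus NSs, and such an allele needs testing against one that makes nothing. But my clones will lack the only coding exon in every copy, so no piece of this protein can be translated. An extra no-product control would duplicate what I already have. Once the deletion is confirmed, I will call the clones null and measure respiration as planned.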